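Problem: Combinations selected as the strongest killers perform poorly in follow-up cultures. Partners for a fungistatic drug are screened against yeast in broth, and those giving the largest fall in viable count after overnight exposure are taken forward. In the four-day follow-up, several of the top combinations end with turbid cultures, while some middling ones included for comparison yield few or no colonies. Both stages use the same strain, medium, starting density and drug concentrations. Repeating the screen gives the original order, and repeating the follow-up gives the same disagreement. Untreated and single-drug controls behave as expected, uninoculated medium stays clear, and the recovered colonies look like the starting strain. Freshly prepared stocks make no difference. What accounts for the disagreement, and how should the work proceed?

The likeliest explanation is that the screen measures early killing, while the follow-up measures whether suppression lasts. A fast killer can leave survivors that regrow, whereas a slower combination keeps working and eventually clears the culture.

Regrowth could reflect a partner that decays or is sequestered during incubation, a tolerant subpopulation, or selected resistance. Fresh stocks don't exclude loss in the culture, and normal colony appearance doesn't exclude resistance.

To distinguish these, count several top and middling combinations at 0, 8, 24, 48, 72 and 96 hours, washing samples to prevent drug carryover. In parallel cultures, replace the medium and drugs daily. Rechallenge regrown cells after a few drug-free passages, and test filtered spent medium, with nutrients restored, on fresh cells.

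If spent medium has lost activity and renewal prevents rebound, exposure is the problem, so redose or choose a stabler partner. If the drugs remain active and survivors respond like the parent on rechallenge, suspect reversible tolerance and try a higher partner concentration. A persistently raised MIC indicates resistance and argues for dropping that pairing.

Then change the selection criterion to viable count at four days, keeping the overnight count as a secondary measure. Rescreen the middling and weak partners too, since the best may have been discarded. Spotting day-four wells onto drug-free agar keeps this manageable, with full counts reserved for finalists.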